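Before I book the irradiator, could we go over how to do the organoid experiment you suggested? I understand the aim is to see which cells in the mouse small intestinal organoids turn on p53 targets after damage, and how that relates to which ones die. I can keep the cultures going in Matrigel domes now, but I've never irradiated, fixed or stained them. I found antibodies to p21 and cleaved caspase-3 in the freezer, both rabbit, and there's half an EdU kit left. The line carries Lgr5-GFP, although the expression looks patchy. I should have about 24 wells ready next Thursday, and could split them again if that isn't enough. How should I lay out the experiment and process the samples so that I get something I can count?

Your 24 wells are enough for a first run. I'd compare 0 and 6 Gy at 4, 24 and 48 hours, with four wells per combination. Since both antibodies are rabbit, stain two wells for p21 and two for cleaved caspase-3. This shows whether they occupy the same regions, but same-cell overlap will need a primary from another species or a direct conjugate.

- Seed thin 10 to 15 µl domes in eight-well glass-bottomed chambers two or three days beforehand, so you can stain in place. Use separate chambers for each dose and time, and take the shams to the irradiator too.
- Add 10 µM EdU for the final hour.
- Fix in room-temperature 4% PFA for 30 minutes. Cold solutions and PFA both loosen Matrigel, so pipette gently. If domes detach, continue in BSA-coated tubes, letting organoids settle between washes.
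- Permeabilise in 0.5% Triton for 30 minutes, do the click reaction, and block in 5% serum for an hour.
- Incubate primaries overnight at 4°C, starting at 1:200 for p21 and 1:400 for caspase-3. Include chicken anti-GFP, because the click reaction quenches GFP. Wash well, then add secondaries and DAPI for three hours, avoiding your EdU dye's channel.
- Take confocal stacks at 2 µm steps through 10 to 15 organoids per well, choosing them by DAPI and keeping settings fixed.

Count the fraction of p21, EdU and caspase-positive cells per bud, blinded, excluding the lumen because dead cells collect there normally. Expect p21 and apoptosis to rise within hours and EdU to fall by 24 hours. Patchy GFP is normal for the common Lgr5 line, so score stem cells only in GFP-positive buds. Repeat on three separate passages before doing statistics.

Before Thursday, check that the p21 antibody recognises mouse, and practise on a spare well, ideally treated overnight with 10 µM nutlin-3 as a positive control.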